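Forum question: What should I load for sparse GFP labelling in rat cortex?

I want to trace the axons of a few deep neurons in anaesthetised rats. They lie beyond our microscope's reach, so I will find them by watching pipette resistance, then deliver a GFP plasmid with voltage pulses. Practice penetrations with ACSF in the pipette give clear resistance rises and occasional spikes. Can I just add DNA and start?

Best answer: Change the filling first. ACSF can detect cells perfectly well yet label none. Dissolve the plasmid (50–300 ng/µl) in internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm.

Stop advancing once resistance climbs 8–10%, then release pressure. Test silent cells with single 2–5 ms pulses of 10–200 nA, and electroporate only those that fire.

This advice rests on limited mouse evidence, so check expression in two or three rats first.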